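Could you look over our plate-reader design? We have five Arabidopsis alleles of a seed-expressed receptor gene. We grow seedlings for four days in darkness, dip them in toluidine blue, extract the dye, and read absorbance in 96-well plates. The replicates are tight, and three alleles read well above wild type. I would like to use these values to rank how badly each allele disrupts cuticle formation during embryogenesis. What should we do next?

Dye uptake by a seedling reflects both the barrier made in the seed and whatever has happened to it since germination. An allele with high absorbance may therefore have normally sealed embryos, however precise your readings are. Base the comparison on embryos themselves.

First, tag opening flowers and stain a wild-type age series. Permeability only begins to drop around mid torpedo, although the cuticle appears unbroken by heart stage, so sampling early conceals differences. Choose an age when embryos fill the seed, have not dried, and largely exclude dye. Verify that every allele has reached that stage.

Next, dissect many embryos per genotype, reject injured ones, and put the rest in baskets. Immerse them for one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, followed by five tap-water rinses. Score the frequency and extent of staining from photographs, with undyed controls for reference. Your absorbance method would need its own validation on embryos.

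Keep the existing readings as supporting evidence. Alleles that leak only as seedlings probably fail later.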